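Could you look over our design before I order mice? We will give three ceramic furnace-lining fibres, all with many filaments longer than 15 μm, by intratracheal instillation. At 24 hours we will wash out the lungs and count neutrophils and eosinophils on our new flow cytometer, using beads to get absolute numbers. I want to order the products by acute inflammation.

Add mice for histology of unwashed lungs to every group, at the same dose and time. Your cytometer counts only what reaches the tube. Long fibres can congest and thicken tissue, possibly holding cells back, so the worst product could appear mildest.

Include vehicle, short-fibre and long-fibre controls, report fibre number alongside mass, and record fluid recovery. Instil the unwashed lungs with 10% formalin, embed the lobes flat, and stain 4 μm sections with haematoxylin and eosin. Sample every lobe, because lesions are patchy. Have coded slides scored on a preset scale for infiltrates, early granulomas and interstitial thickening.

Then rank on both readouts. If they agree, report that order. If a product gives severe lesions with modest counts, show both and mark it tied or unresolved. Call it weakly inflammatory only if both are low.

Evidence for such reversals is thin, so apply no correction factor. Your long-fibre control provides a check: if it registers only in tissue, distrust the cytometry ranking.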